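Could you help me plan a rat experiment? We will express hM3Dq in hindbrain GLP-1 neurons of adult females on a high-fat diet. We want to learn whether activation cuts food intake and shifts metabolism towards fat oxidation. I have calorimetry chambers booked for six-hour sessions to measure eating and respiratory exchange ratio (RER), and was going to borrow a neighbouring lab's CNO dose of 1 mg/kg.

The most useful thing you can do is establish the dose in your own rats, with energy expenditure and body temperature as the checks.

In male mice at 22 °C with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, CNO approaching 1 mg/kg lowers both measures. At 0.03 mg/kg, intake and RER fall without detectable overall suppression. For your species, sex and circuit, this is a risk to test, and the mouse dose may not transfer. Intake and RER at one borrowed dose would leave you unable to tell selective appetite loss from a general slowdown.

1. Arrange temperature recording, ideally by telemetry, and have the chambers report expenditure as well as RER. Use the diet and room temperature intended for the main experiment.

2. Prepare receptor-negative littermates to receive every treatment.

3. Compare intraperitoneal saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO as a starting range. Balance the order and allow recovery between sessions.

4. Plot all four measures over time. Look especially at the first few hours, since a session average can hide a brief dip.

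5. If expenditure or temperature falls, consult the controls. A similar fall in them implicates CNO itself, whereas a fall restricted to hM3Dq rats implicates the targeted neurons.

6. Look for a dose that reduces eating and spares both measures. Effects present there do not require suppression. If they fade whenever suppression fades, the series has not separated them.

7. Interpret RER alongside intake. A rat that eats less will have a lower RER, so that fall alone cannot show direct control of fat oxidation.

If you find an effective sparing dose, run the main experiment with it. Otherwise, report the feeding and RER changes together with the fall in expenditure or temperature.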